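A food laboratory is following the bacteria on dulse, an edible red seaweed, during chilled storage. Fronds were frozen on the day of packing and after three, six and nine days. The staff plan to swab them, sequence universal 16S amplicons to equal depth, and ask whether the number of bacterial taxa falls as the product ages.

A quick count could mistake shallower bacterial sampling for lost diversity. Suppose an extract holds B bacterial and C chloroplast 16S copies. With similar amplification, the chloroplast share is f = C/(B + C), so N reads provide only N(1 − f) bacterial ones. Swabbing raises C by injuring host cells. Preparation should therefore lower C/B.

To raise B without abrasion, shake 1.5–5 g of thawed, trimmed frond in sterile phosphate-buffered saline plus 1% detergent–enzyme cleaner (BFR Peroxyvir) for two hours at 25 °C and 180 rpm.

To lower C, exploit the faster settling of algal debris, removing it at 300 × g for 15 minutes. Harvest bacteria from the remaining liquid at 10,000 × g for 10 minutes at 4 °C. Bead beating can raise C again, so start with GeneJET Genomic extraction.

Finally, obtaining R bacterial reads requires N = R/(1 − f). Even washed red algae can lose two-fifths of their reads, requiring about 1.7R. Evidence across species is sparse, so estimate f from triplicate pieces of both fresh and aged dulse.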